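How much does an encouraging sign really promise? Chemists heating broth to turn canadine into berberine can see most of the starting material disappear while little product has formed. The remainder is probably held in half-converted molecules, and anyone scheduling by disappearance stops too soon.

Mouse geneticists can be similarly misled. A protein altered at two residues to resist cutting may turn up in the right place and quantity, yet leave animals resembling those without it, possibly through structural damage. In each case, the sign requires less than the desired outcome does.

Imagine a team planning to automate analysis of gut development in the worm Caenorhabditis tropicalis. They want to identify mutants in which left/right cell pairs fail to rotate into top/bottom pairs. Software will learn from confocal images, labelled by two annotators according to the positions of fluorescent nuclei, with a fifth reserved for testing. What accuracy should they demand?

Accuracy here means agreement with another encouraging sign. Like spent starting material or a well-placed protein, stacked nuclei need not mean the work is done. In the related C. elegans, nuclei can sit at top and bottom while their cells stay side by side, so a defect affecting nearly every embryo looks mild. If tropicalis behaves likewise, perfectly accurate software would discard important mutants. Nor can the team count on waiting, as the chemist can, since these cells may never turn.

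Before setting a target, they should rebuild the labels from membrane images. A pair counts as rotated only when both boundaries have moved the same way from the body's midlines, leaving one cell above the other. Movies begun before rotation should identify the original right cell, so that normal, reversed and absent turns each get their own label.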